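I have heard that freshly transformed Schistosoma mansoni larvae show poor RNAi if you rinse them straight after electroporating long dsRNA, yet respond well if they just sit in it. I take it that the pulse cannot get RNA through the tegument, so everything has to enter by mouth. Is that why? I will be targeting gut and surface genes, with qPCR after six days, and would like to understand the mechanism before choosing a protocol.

Your explanation is firmer than the evidence allows. Pulsing and rinsing leaves gut transcripts almost untouched and roughly halves tegument transcripts, whereas soaking alone removes over three quarters of both. Strong knockdown therefore depends on the dsRNA that stays in the culture.

Swallowing is the best guess at why, as labelled dsRNA gathers in the gut within about an hour and a half of transformation. Seeing it there does not prove that it silences by that route, however. Nor can we conclude that the tegument resists electroporation, for a particular pulse setting might just deliver poorly.

You can choose a protocol without settling this. Keep about 400 larvae in 1 ml of Basch Medium 169 with 5% serum and 30 µg/ml dsRNA for six days. Not every lab gets the same outcome, so run your usual electroporation alongside in at least two batches, giving each method an irrelevant-dsRNA control. If day-six qPCR shows that soaking silences your genes adequately and at least as strongly, use it without a pulse.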